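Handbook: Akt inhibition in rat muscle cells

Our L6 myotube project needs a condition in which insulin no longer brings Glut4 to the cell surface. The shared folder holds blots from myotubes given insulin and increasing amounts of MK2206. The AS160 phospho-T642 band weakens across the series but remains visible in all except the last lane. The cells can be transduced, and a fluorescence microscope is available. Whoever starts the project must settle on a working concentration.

1. Set the dose by measuring translocation. In adipocytes, it can stop while substantial T642 phosphorylation remains, so chasing an empty lane risks overdosing.
2. Express HA-Glut4-GFP with and without MK2206-resistant Akt2-W80A. Stay near endogenous levels to avoid distorting the response.
3. Serum-starve for two hours. Give vehicle or 0.01–10 µM MK2206 in half-log steps for 60 minutes, then 30 minutes with or without your project's insulin concentration. Each dose needs its own baseline.
4. Stain HA without permeabilizing, so only surface transporter counts. Measure background-corrected HA/GFP in about 50 cells per condition in at least three experiments.
5. Divide the insulin-induced increase with drug by the increase with vehicle. Take the lowest dose within a preset tolerance, such as 10%, because excess drug invites off-target effects.
6. Require normal translocation in W80A cells at that dose, which ties the block to Akt. Resistance is established only up to 1 µM.
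7. Run a parallel blot to check whether phosphorylation outlasts translocation in myotubes. Results vary between labs, and adipocyte doses may not transfer.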